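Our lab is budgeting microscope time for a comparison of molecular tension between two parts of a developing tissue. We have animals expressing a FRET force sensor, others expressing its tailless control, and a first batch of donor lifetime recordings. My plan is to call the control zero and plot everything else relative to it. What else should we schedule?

Schedule the measurements that test that zero. Tailless controls normally show more FRET, and hence shorter lifetimes, even in embryos. However, the order can flip for nuclear envelope sensors in mice. Evidence for this is limited, and there is no correction to borrow.

Image the control in both regions, checking that it localises like the sensor and keeps the same lifetime. Compare its mean with the sensor's. Book a donor-only sample, which should read longest and defines only zero FRET. Above all, reserve sessions for the full-length sensor under Rho-kinase inhibition, vehicle and stretch. Inhibition should shorten its lifetime, while stretch may raise the mean or widen the spread.

For analysis, fit two exponentials to each whole field, if both are supported. Treat the faster as probable autofluorescence, lock its lifetime when fitting individual structures, and report the slower alone, since blending them biases readings downward.

Accept a well-localised, stable control as baseline only if it reads shorter and relaxation moves the sensor towards it. In any case, compare the sensor with itself across regions, counting each embryo once.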